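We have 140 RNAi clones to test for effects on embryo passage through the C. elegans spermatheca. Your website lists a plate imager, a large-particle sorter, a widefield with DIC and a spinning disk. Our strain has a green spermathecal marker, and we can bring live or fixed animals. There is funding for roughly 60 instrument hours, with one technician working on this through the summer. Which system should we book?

Book the widefield with DIC. Strong trapping raises the fraction of spermathecae containing an embryo, so you can screen with still images, using your marker to find the organ and DIC to see inside.

1. Spend about 5 hours on a pilot with empty vector and plc-1 RNAi, which traps embryos. Feed synchronized L1s for about 72 hours at 20°C, and confirm that the controls separate.

2. Allow 30 hours for the screen, roughly ten minutes per clone plus controls. Bring live adults, mount them in 25 mM azide just before imaging, and photograph 30 to 50 at 10x or 20x. Score blind afterward, off the clock.

3. Use 10 hours to repeat hits from fresh cultures, and sequence their inserts.

4. Keep 15 hours for filming bead-immobilized worms without azide, at one frame every second or two. At five animals each, that covers empty vector, your best three hits and about two negatives, preferably paralogs or pathway partners of hits. A knockdown can have normal occupancy yet fail transit when immobilized, possibly because crawling helps expel embryos, so list unfilmed negatives as unresolved.

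Record abnormal oocytes, embryo fragments and empty uteri too, because entry defects can leave the spermatheca empty. Retest clones that arrest growth by feeding from L3 or L4. If bookings are hard to match to worm age, fixed animals are an option once you've checked that the marker survives.

The plate imager and sorter are unlikely to distinguish a trapped embryo from its uterine neighbor reliably. Save the spinning disk for subcellular follow-up.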